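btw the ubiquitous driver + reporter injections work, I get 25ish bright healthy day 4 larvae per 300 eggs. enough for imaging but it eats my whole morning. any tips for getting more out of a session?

Check the driver before injecting more eggs. About 8% usable is low, and strong ubiquitous activators, especially Gal4 fusions, can be toxic, so you may be losing your best-injected embryos. Next session, split a clutch between your current driver dose, a third and a tenth, keeping the reporter constant. Aim for no more than about 25 pg total DNA in 1 nl, plus 25 pg transposase mRNA if these are Tol2 constructs. Keep some reporter-only and uninjected siblings, then count bright, dim, deformed and dead at days 1 and 4.

Those counts will tell you what to fix. If bright embryos deform while the controls do well, use the lowest driver dose that images well. If it's Gal4 and losses stay high, switch to QF-VPR with a QUAS reporter, which is much better tolerated but still needs titrating. A gentler version such as Gal4FF may not be enough, since Gal4's DNA-binding domain itself appears toxic. If most are healthy but dim, inject into the cell at the early one-cell stage and use a fresh mRNA aliquot. If reporter-only embryos die too, try a finer needle, a smaller drop and cleaner DNA. Losses among uninjected siblings point to egg quality, so change the parents.

For speed, pull needles and pour plates the day before, and pull dividers from a couple of tanks every 15 to 20 minutes so you always have fresh eggs. Line them up in agarose grooves, add phenol red to spot misses, and calibrate the drop in oil for each needle. Remove infertile eggs that afternoon, sort for fluorescence on day 1, and keep about 50 per dish.

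If you only need a broad label, putting the reporter directly under ubi avoids the driver altogether. And if this imaging will go on for months, get a stable line or start raising founders now, ideally with that direct construct, so that the whole morning becomes setting up a cross.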